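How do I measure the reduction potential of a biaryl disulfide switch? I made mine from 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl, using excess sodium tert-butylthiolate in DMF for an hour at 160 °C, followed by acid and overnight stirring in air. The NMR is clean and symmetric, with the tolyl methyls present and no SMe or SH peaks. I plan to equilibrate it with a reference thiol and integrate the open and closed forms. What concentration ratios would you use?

No ratio will work unless there is an S–S bond, and your spectrum has not shown that. Your preparation can drive out one sulfur to form a dibenzothiophene, which would be just as symmetric and equally free of SMe and SH. It would sit unchanged in your thiol mixture, and you might mistake that for an exceptionally stable disulfide.

Determine the formula first by accurate mass with mild ionization. From your precursor at 426.148, the neutral disulfide would be 396.101 and the dibenzothiophene 364.129. Back this up with sulfur analysis if the lower mass could arise by fragmentation.

Also revisit the aromatic doublet with a coupling of about 2 Hz or less. A position well downfield of δ 8 suggests the bay protons of the fused ring. Then treat a little solid with borohydride. A real switch should open to the thiol and close again on oxidation, while the dibenzothiophene should not respond.

Evidence for this sulfur loss is limited, but it is what I would expect here. If it is confirmed, attempt a briefer or cooler demethylation, and begin equilibrations once you have verified two sulfurs.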